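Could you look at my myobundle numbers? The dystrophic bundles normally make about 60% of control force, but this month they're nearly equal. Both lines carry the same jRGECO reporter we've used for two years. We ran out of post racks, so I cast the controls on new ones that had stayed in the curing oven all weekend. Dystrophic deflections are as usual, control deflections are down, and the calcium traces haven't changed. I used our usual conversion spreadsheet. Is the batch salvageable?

Yes, very likely. My bet is that your controls are pulling normally against stiffer posts. Assuming the racks are PDMS, a weekend in the oven can raise the modulus considerably, so the same force gives less deflection and your usual spreadsheet underestimates it. Posts about 1.7 times stiffer would erase your whole difference, and the unchanged calcium traces and dystrophic deflections both fit.

Finish your recordings, note which bundle sat where, and keep the racks. Then measure the spring constant of five or six posts per new rack, plus some old ones. An unused rack from the same bake would give you a first answer today. Mount it sideways on a micromanipulator and press a post against a rigid edge on an analytical balance, making contact at the height where the bundle sits. Advance in 25 to 50 µm steps across your working range and take the slope of force against displacement, with each milligram equal to 9.81 µN.

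Put those measured values in the spreadsheet and recalculate. Don't scale the controls to their historical average, since that assumes the result you're testing.

If the stiffness turns out the same, check bundle height from the side, because a bundle sitting lower on the post deflects it much less. If that matches too, the controls may really be weaker, so compare cross-sectional area and alpha-actinin staining with an earlier batch.

Even after correction, the controls will have matured against a different load, which can itself change force, and rack type is completely confounded with genotype. I'd use this batch as supporting data with that stated, and repeat any key comparison. For that run, fix the cure time and temperature, calibrate each batch of racks, and split both lines across them.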